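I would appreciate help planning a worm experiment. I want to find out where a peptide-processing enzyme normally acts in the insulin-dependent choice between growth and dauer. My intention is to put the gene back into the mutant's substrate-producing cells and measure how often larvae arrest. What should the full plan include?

Target intestine and muscle as well, confirm expression, and compare a few lines of each construct with non-transgenic siblings. One rescue cannot locate normal function: in a sensitized dauer assay, EGL-3 transgenes help even when aimed far from its neuronal substrates, for reasons still unresolved. Laboratories differ here, and rescue from only one cell group is common, so let your phenotype decide. Describe successful transgenes as sufficient. Tissue-specific removal of the native enzyme is the next thing to attempt, although redundancy may obscure it. Do that before naming a source.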